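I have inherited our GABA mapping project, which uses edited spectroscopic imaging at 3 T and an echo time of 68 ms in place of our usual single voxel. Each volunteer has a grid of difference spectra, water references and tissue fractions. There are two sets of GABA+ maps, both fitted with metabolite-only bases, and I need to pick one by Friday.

Every voxel's 3.0 ppm peak is about half macromolecules, and it may have an unrelated neighbour at 3.2 ppm. My bases describe neither, so a tidy residual could mean that GABA has stretched across both. I will plot the averaged components and keep the fit that leaves 3.2 ppm alone without lifting its baseline under the peak, however untidy its residual. Then I will compare how water-referenced values, before tissue correction, rank with grey matter fraction, since grey matter holds more GABA. Clearly weaker tracking would count against a map.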